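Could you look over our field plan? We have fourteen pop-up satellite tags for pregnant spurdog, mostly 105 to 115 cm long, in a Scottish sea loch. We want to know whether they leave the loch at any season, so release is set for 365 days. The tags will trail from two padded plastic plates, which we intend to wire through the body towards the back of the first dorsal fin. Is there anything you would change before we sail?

Mount the plates further forward, with the leading wire through the cartilage at the base of the first dorsal spine. Your intended site offers only thin muscle. Wires can creep through it and free the tag at around six or seven months, leaving your last seasons unrecorded.

Before sailing, open a carcass of similar length and establish where the cartilage lies relative to the vertebral column, since no standard depth exists.

On deck, line up the forward holes with the spine's base on both flanks. Pass a hollow needle straight across where the spine originates, feeling for greater resistance than muscle gives. Stay off the hard spine and above the vertebrae. The rear needle goes parallel, one hole spacing aft, in muscle. Pull the wires through, secure the plates and leave just enough harness for the tag to clear the fin.

This advice rests on few animals, and size or location may have contributed. Record why each short track ends, look for wire migration on recaptures, and treat an early tag still bearing its plates and harness as probable pull-through.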